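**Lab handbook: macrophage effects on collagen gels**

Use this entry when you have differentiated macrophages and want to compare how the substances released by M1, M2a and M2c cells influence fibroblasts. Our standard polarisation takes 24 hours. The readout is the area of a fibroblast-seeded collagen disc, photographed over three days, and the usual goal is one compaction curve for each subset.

1. **Keep the 0–24 hour medium.** Centrifuge it and freeze it at −80°C. Discarding it loses the initial M1 cytokine surge and can flatten subset differences.
2. **Refeed without polarising agents and harvest at 48 hours.** Timing evidence is sparse, so verify it locally.
3. **Assay both harvests from at least three batches.** Include TNF-α, IL-1β, IL-18, IL-8, MCP-1, TGF-β, IL-12 and the polarising cytokines. Late medium may suffice if the differences persist.
4. **Otherwise, formulate recombinant cocktails at the mean early concentrations.** Exclude polarising agents, which can change compaction themselves.
5. **Run five arms.** Use plain medium, early medium, agents, cocktail, and cocktail with agents. Preincubate the agents without cells for 24 hours to mimic decay.
6. **Equalise serum.** Test 2.5% and 10%, favouring the former because serum can conceal effects.
7. **Record compaction daily for three days.** Use 100 × (1 − area/initial area), as differences may emerge late.
8. **Validate before comparing cocktails.** Cocktail with agents should match early medium. If it fails, revisit the ingredients and doses. Restrict claims to the included factors.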